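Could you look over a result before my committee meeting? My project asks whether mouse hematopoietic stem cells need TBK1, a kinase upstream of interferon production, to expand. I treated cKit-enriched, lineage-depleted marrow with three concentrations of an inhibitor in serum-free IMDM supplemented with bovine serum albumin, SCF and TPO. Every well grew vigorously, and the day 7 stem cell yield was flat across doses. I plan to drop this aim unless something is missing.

Keep the aim until you have tried the inhibitor without albumin. Vigorous growth in your medium probably includes many differentiating cells, whose inflammatory secretions could supply the signal you meant to remove. A flat dose curve cannot exclude that. Masking is not established for TBK1, but a paired comparison with low-inflammation polyvinyl alcohol (PVA) medium will test it.

Prepare F-12 containing 0.1% PVA, insulin-transferrin-selenium-ethanolamine, SCF at 10 ng/ml and TPO at 100 ng/ml. Give every donor a vehicle arm and a treated arm in both this and your present medium. Start with 100,000 Lin−cKit+ cells/ml on fibronectin under 5% oxygen, and renew two-thirds of the volume, with compound, every two to three days.

Use PVA to find the lowest active concentration, then check an unrelated TBK1 inhibitor. An APEX1 nuclease inhibitor can show that both cultures are able to reveal an expansion defect. Also confirm that PVA yields fewer lineage-positive cells and less CCL5, IL-1β and IFN-β.

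On days 3 and 7, use counting beads to enumerate Lin−Sca-1+cKit+CD150+CD48− cells, as frequencies can conceal a loss. Let R be the treated count divided by the matching vehicle count. Compute log(R in PVA) − log(R in albumin) per donor and test whether the mean departs from zero. A mean below zero says that your original medium understated the inhibition.

If so, investigate why. Give treated and untreated PVA cultures IFN-γ, starting at 160 ng/ml, and express each relative to the same arm without cytokine. Selective improvement of treated cells favors compensation. Interferon raises Sca-1, so gate on EPCR+CD34− cells as well. Assay interferon-response transcripts in both media, along with free drug or target engagement, because suppression in PVA alone could also reflect albumin sequestering the compound.

Present the outcome to your committee medium by medium, and propose transplantation to assess repopulating ability.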